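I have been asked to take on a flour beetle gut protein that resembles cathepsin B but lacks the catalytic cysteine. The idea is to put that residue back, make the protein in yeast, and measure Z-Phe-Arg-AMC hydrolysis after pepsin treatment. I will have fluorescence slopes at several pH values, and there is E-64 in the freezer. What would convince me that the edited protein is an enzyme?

Ordinarily I would count only activity that E-64 wipes out, but that rule can throw away a successful repair. The fluke paralog TrCB1.6, with its cysteine restored, is active yet unstable, and roughly a third of its activity withstands 100 µM E-64. That resistance isn't established for other paralogs, so I will measure the beetle protein's sensitivity without making it a condition of success.

What I really need is the unedited protein, processed exactly like the mutant, plus a pepsin-only blank. I will sample activation early and see whether activity fades on the bench. Separately, I will titrate E-64 from 0.01 to 100 µM, giving inhibitor and vehicle tubes the same 15-minute wait.

If the parent is active, I will purify again. If only the mutant cleaves and E-64 abolishes it, the ordinary criterion serves. If only the mutant cleaves and some activity survives, I will still count a rescue, and check that fraction with iodoacetamide and, separately, inhibitors of the other protease classes.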